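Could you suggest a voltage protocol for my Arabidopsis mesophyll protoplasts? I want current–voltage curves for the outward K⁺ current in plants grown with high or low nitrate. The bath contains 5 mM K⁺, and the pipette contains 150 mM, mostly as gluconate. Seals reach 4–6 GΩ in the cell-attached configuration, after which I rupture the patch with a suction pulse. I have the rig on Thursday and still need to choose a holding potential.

How well a leaf protoplast tolerates negative holding can depend on how it entered whole-cell mode. When Arabidopsis protoplasts break in before a gigaseal forms, a negative hold often makes the inward current grow until the cell is lost, so those cells are better held at a 0 mV command while settling and between pulses. Yours reach several gigaohms before you rupture the patch, so a conventional protocol is appropriate.

1. Determine your liquid junction potential, and hold at a corrected voltage of about −70 mV. This is near the K⁺ equilibrium potential and keeps the outward rectifier largely closed.
2. Allow a few minutes for the pipette solution to equilibrate with the cell. Note the capacitance and compensate the series resistance.
3. Step to about +80 mV in 20 mV increments, with pulses long enough for the current to level off. Let it deactivate fully between sweeps.
4. Divide the time-dependent current by capacitance and plot it against corrected voltage.

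Use the same timing for both nitrate treatments, and monitor seal and access as you normally would.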